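The rotating rod is meant to reveal poor coordination by timing how long a mouse stays on. After previous sessions, however, impaired mice can match healthy ones, possibly through practice. More generally, what a challenge does the first time may overstate what it does once familiar.

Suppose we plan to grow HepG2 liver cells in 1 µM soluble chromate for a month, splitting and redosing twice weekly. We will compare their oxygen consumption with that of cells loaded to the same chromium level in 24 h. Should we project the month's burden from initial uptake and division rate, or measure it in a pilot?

Projection assumes that history leaves the subject unchanged, whereas repetition often weakens an effect.

- Newly dosed cells match untrained mice.
- Cells passaged in chromate match practised mice.
- Chromium burden matches the visible deficit, though no shared mechanism is implied.

If the burden falls, projection would give us an overloaded comparison group.

In A549 cells, chronic chromium can sit at roughly a third of the one-day value, and the cause is unknown. HepG2 may differ, so choose the pilot. Measure weekly for two weeks to check for a plateau, holding density, medium volume and time since dosing steady. Then test 24 h doses from 0.1 to 2 µM at that density and interpolate, allowing that the match may lie well below 1 µM.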